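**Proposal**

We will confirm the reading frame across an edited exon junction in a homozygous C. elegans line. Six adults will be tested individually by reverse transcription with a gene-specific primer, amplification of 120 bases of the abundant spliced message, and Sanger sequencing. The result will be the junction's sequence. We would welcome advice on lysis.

**Review**

The ordinary method, warm detergent and proteinase K, leaves RNA waiting among active cell contents, and such delays convert an original form into products. Worm RNA does fragment under these conditions, probably through nucleases and without a fall in yield. For full-length work, one would bead-mill without predigestion.

That damage misleads only when the answer depends on the length or number of surviving molecules. You need just the order of bases in a short stretch of a plentiful message. Many copies will span it, and cuts elsewhere cannot change their reading frame.

Use the usual digestion. Lyse each worm in a few microlitres at 65 °C for about 10 minutes, heat-inactivate the protease as your protocol directs, and reverse-transcribe the lysate directly.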